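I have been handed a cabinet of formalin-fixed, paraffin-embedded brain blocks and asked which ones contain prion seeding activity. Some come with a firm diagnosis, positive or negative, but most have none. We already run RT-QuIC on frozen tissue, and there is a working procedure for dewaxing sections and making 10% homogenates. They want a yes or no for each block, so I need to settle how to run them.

These signals come from seeds that survived fixation, with perhaps a thousandth of frozen tissue's activity. That tempts me to load heavily, especially as dewaxed brain amplifies at 10⁻² and 10⁻³. But negatives can react there too. Laboratories differ on this, for reasons still unclear, so I must check ours.

Cutting comes first. I'll trim each block's face with a new blade and take the sample with another. Random reactions may fade on repetition, whereas microtome carry-over can return, so any reactive negative or suspect sample gets cleanly recut and retested.

Then I'll titrate dozens of identically processed negatives beside positives, including weak ones, from 10⁻² to 10⁻⁸. Whichever dilution separates them best becomes my only calling dilution. My first candidate is 10⁻⁴ tissue, meaning 1:1,000 of our homogenate.

A positive needs at least two of four wells rising and an average maximum fluorescence above the negatives' mean plus five standard deviations. A lone well means running four more and judging all eight.

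I'll verify these settings on separate known blocks. Dilution may lose weak cases, so anything reacting only when concentrated goes for immunohistochemistry.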